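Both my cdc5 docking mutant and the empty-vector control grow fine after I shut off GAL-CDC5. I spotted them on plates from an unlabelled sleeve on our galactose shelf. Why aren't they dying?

My bet is that those plates contain galactose, so GAL-CDC5 never switched off. Cdc5 is essential, and until the empty-vector control dies, you can't conclude anything about the mutant.

Make fresh, labelled selective plates with either 2% glucose or 2% galactose. Wash the cells, spot tenfold dilutions from an OD600 of about 0.5, and include a wild-type CDC5 plasmid. Spot a mystery plate alongside, and read after two to three days at 30°C. Empty vector should fail on glucose while wild type grows.

If it still grows evenly on fresh glucose, check by PCR that the GAL promoter is in place and no normally expressed CDC5 copy remains. Scattered colonies suggest suppressors, so restreak from frozen stock. If the strain is correct but leaky, add an auxin-inducible degron.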